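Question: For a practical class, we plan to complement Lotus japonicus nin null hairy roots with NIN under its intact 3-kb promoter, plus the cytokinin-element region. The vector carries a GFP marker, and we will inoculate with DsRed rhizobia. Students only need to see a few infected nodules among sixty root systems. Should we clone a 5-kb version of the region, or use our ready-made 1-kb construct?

Best answer: Untransformed roots are the usual worry with composite plants, but your GFP marker lets students exclude them.

What catches my eye is the closely trimmed enhancer. A construct that barely does its job can make any further damage look catastrophic. With the 1-kb region, mutating the Cyclops-binding element abolishes nodules, although they still form with 5 kb, so promoter dissection calls for the longer piece.

That error requires a mutation whose effect you are interpreting. Your promoter is intact, and you only want some rescue, which 1 kb supplies. Use the construct you have, and expect infected nodules on somewhat under half of the transgenic root systems, which is plenty for a class.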